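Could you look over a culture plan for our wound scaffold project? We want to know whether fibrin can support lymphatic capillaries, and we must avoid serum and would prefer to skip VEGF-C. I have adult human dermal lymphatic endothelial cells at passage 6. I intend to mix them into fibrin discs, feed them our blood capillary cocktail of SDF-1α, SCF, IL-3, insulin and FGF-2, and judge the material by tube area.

As planned, you could reject a perfectly usable scaffold. Your cocktail leaves these cells chiefly as cords that seem to unravel, so poor growth would say little about fibrin. Four drugs that counter regression encourage tubes in fibrin as well as collagen.

Keep your five factors, and make the medium 10 µM in forskolin, 100 µM in IBMX, 10 µM in SB239063 and 10 µM in tubacin. Above all, apply it as soon as the discs have set. Give a fresh, identical feed on day two and fix on day three. By then you should see branching channels, without resorting to VEGF-C or phorbol ester.

Run fibrin discs lacking the drugs, plus drug-treated reference gels of 2.5 mg/mL collagen I, all at 2 million cells/mL. Use CD31 confocal cross-sections to establish that structures are hollow, then score area at preset locations.

Nobody can give you a dependable size for the improvement, because the support is mostly pictures and movies from one group. Persistence beyond 72 hours is also unestablished, so test that separately for your scaffold.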